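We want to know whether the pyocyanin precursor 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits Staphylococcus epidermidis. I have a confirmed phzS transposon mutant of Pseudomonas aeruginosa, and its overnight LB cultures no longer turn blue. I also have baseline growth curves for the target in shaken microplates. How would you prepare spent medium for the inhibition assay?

The natural first move is to filter your mutant's culture, but it may contain scarcely any 5MPCA, and other secretions could inhibit your target. Instead, use E. coli K-12 expressing phzA-G, phzM and phzS frameshifted at nucleotide 998. Shake it overnight in LB at 30 °C, maintaining plasmid selection if your target tolerates the antibiotic. Filter, then add dithiothreitol to 5 mm final concentration, meaning 5 millimolar, just before use to heighten activity. Treat empty-vector filtrate identically. Findings elsewhere are mixed, so verify 5MPCA by LC-MS at m/z 239.0815 before interpreting growth.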